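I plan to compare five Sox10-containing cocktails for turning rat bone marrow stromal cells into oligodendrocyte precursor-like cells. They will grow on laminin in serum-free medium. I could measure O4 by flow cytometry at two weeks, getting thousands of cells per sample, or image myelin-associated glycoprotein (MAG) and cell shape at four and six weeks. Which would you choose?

The first option lets a single label define success in cells far from its usual territory. Unfamiliar populations may share that label, and counting more cells won't remove them. A zebrafish pacemaker reporter illustrates this: it also marks the heart's covering cells, which in some mutants accumulate and masquerade as pacemaker tissue.

I suspect partly reprogrammed stroma would similarly inflate your scores. In rat adipose stromal cells, Sox10 alone induces O4 and proliferation without full conversion, and true converts take three to four weeks to appear. You might reward the wrong cocktail.

Choose imaging. In adipose cells, MAG is absent initially and arrives unusually early, whereas MBP, MOG, CNPase and O1 are there already. Marrow may differ, so include vector-only and Sox10-only wells, and reject MAG if either expresses it widely. If it passes, rank by MAG-positive cells with small somata and branched processes per intact nucleus, extending the time course if week six shows none.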